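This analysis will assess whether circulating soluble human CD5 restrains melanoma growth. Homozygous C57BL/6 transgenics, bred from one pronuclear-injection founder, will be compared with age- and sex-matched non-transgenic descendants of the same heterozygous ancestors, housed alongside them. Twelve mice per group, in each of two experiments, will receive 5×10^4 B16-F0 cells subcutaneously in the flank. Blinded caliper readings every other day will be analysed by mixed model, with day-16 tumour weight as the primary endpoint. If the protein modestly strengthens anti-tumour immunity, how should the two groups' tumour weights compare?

With a single founder, the transgene is inseparable from its insertion site, and homozygosity would expose any recessive disruption. Your related, co-housed controls deal with most background and microbiota differences, but not that one. Insertions do fairly often damage genes. To cancel or reverse your result, however, this one would have to alter the growth of a grafted melanoma about as much as CD5 does, and in the opposite direction. Few loci would, and nothing you describe points to one.

I also considered whether the human protein could act as an antigen, provoking neutralising antibodies or inflammation. Mice that express it from early development should be tolerant, and the B16 cells don't carry it, so it gives neither group an extra rejection target.

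The inoculum brings its own passengers, since residual bovine serum and dead cells can stimulate immunity at the injection site. Washing leaves little serum, though, and both genotypes receive the same suspension. Alternating genotypes as you inject keeps settling and declining viability from favouring either group.

You should expect the transgenics to have modestly lighter tumours on day 16, with shallower caliper growth curves. B16-F0 grows quickly and is poorly immunogenic, so I would expect tumours in nearly all mice and overlapping weights, with the difference clearer across both experiments than in either alone. The design is a reasonable test of that prediction. Reproducing the effect in a second line, or with recombinant soluble CD5 in ordinary mice, would then secure its attribution to the protein.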